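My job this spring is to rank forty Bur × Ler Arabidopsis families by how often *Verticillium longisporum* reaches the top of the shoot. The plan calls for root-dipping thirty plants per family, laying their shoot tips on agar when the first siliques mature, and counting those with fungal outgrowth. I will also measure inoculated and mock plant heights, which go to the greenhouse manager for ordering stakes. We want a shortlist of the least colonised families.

Before I set this up, is there anything that could turn my ranking upside down? In this cross, in winter or spring, families with more fungus tend to keep more of their height. The likely explanation is that slow developers are both more stunted and less colonised. Anyone who picked the least stunted families and called them the least colonised could therefore end up with a poor shortlist.

That mistake requires height to stand in for the fungus, and nothing in my plan uses it that way. Every family gets its score from the agar plates, which show the very thing I have been asked about. The heights only decide which stakes we buy. If a badly stunted family turns out to have mostly clean tips, it belongs on the list, and I have no reason to distrust its plates.

I will go ahead as planned. For each family I will divide tips with outgrowth by tips plated, attach a confidence interval, and shortlist those with the lowest percentages.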